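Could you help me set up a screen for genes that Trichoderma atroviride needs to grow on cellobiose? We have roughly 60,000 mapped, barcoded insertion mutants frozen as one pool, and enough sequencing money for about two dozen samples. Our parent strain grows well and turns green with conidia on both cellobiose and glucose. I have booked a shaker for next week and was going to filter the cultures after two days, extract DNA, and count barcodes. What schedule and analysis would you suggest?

Trade the shaker booking for incubator space, and extract DNA from new conidia grown on agar. This choice matters most. With mycelium from broth, expect replicate gene-fitness correlations around 0.1, compared with around 0.6 for spores from plates. Hyphae grow and fuse without remixing, which may magnify chance differences between germlings, whereas conidia put nuclei back into separate, mixable units. That explanation is unproven and the evidence is limited, so begin with a pilot.

1. Revive the pool on rich agar supplemented with amino acids, nucleobases, and vitamins, and collect fresh conidia.
2. Set aside a portion as your starting reference. Spread the rest on minimal agar with 1% cellobiose or 1% glucose, in three replicates each. Keep the glucose plates even if money is tight, because they identify mutants that sporulate badly on any sugar.
3. Incubate at 28 °C for about 84 hours, until new conidia mature.
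4. Harvest each replicate separately, mix its spores well, extract DNA, and sequence the barcodes alongside the reference.
5. Use insertions within the central 90% of coding regions. Require three reads per barcode and twenty per gene, totaled across the compared samples.
6. Compute log2(final relative abundance / reference relative abundance) for every barcode, and average by gene. Do this against the starting sample and again against glucose.
7. Before scaling up, check both replicate correlations and the loss of known pathway mutants. Expected genes can drop out even in a mostly noisy screen.
8. Call a cellobiose defect when both comparisons give fitness below −1.5 and fitness divided by its estimated standard error below −3.
9. Confirm hits with individual mutants, starting with genes backed by several insertions.

A library of this size may leave most genes unscored, so absence from your hit list will not show that a gene is dispensable.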